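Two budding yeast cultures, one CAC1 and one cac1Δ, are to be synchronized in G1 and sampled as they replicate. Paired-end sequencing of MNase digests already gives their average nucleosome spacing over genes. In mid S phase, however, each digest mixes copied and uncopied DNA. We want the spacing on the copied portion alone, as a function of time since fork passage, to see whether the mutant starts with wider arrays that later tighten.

Every replicated duplex contains one parental strand and one new strand, so any difference between the strands can identify it.

For each strain, write observed spacing as S + L, where S is undisturbed spacing and L is the label's effect. Subtracting gives

observed difference = (S_mutant − S_wild) + (L_mutant − L_wild).

Identical dosing need not cancel the second bracket. At 50 μM, EdU permits wild-type replication but can engage the checkpoint and greatly impair S phase in cac1Δ. This is known only qualitatively, and can be checked by assaying both responses with and without EdU.

We therefore want L near zero in both strains, which suggests changing only mass. Growth in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate adds about 18 Da per base. Move both fully labelled cultures to light medium during arrest, then release without EdU. Uncopied DNA carries 36 extra daltons per base pair and copied DNA carries 18, so CsCl gradients can separate their MNase fragments for sequencing.

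Subtract heavy-heavy spacing from heavy-light spacing for each digest. If half the heavy-light reads lie within a one-sided distance of d kb from isolated origins, forks moving at 1.6 kb/min imply an age of about d/1.6 minutes. Plot the spacing difference against that age.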